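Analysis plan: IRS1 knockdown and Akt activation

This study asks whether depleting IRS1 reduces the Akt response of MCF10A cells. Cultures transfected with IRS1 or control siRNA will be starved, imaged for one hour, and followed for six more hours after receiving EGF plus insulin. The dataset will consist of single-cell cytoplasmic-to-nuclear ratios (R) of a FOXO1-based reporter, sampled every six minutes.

**Primary outcome.** Each cell's response will be its median R at 90–360 minutes less its median during the prestimulus hour. We will not analyze initial peaks or slopes as Akt activity. Roughly the first hour includes stimulus-driven export unrelated to Akt, which survives baseline correction and could obscure a knockdown effect.

**Window validation.** Both siRNA groups will include unstimulated wells and stimulated wells pretreated with vehicle, MK2206 or ipatasertib, with each drug at its lowest fully effective concentration. From population median changes, we will compute f(t) = ΔR_inhibitor(t) / ΔR_vehicle(t) wherever vehicle cells clearly respond. If f has not settled near zero for both drugs by 90 minutes, the window will start later for all groups.

**Quality criteria.** A short-lived rise followed by suppression is anticipated under inhibition and will not disqualify a plate. Inhibited scores must be close to or below unstimulated scores, and late inhibitor addition must reduce R. Traces will be censored 75 minutes before mitotic drops. Saturated responses will prompt a repeat with less stimulus.

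**Comparison.** We will compare group medians across independent transfections. Conclusions will cover sustained Akt activity only.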